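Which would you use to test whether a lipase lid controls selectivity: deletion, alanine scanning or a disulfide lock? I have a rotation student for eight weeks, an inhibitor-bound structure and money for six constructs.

I'd use a targeted alanine scan. It is the likeliest to give active proteins whose selectivity you can compare within eight weeks. Lid deletions often cripple folding or activity, and a disulfide lock can take the whole rotation to validate.

Assuming you already have wild type, I'd spend the six constructs this way:

- Make four single alanine substitutions at lid residues within about 5 Å of the inhibitor or the modeled substrate. Favor large side chains, and leave glycines, prolines and oxyanion hole residues alone.
- Put a bulkier residue, such as phenylalanine, at the closest small or medium contact. An opposite shift from the alanine mutants would support steric control.
- Change one solvent-facing lid residue far from the pocket to alanine as a control.

Order them now, sequence verified. The student can establish the assay with wild type in weeks one and two, purify in weeks three and four, and measure in weeks five and six, leaving two for repeats with independent preps.

For chain length selectivity, start with p-nitrophenyl C4, C8, C12 and C16 esters at about 0.1 to 1 mM, pH 7.5, with blanks for spontaneous hydrolysis. Keep detergent and cosolvent identical throughout, because both affect lid opening, and confirm hits on triglycerides. For enantioselectivity, measure E values by chiral GC or HPLC.

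Compare ratios between substrates, which cancel differences in active enzyme concentration. A reproducible shift of threefold or more with a normal melting temperature is good evidence, whereas a uniform drop shows only that the residue matters for activity. A negative scan won't exclude a role for lid movement.

The disulfide lock is better if movement is your real question. Your structure probably shows the open state, so lock that, confirm the bond forms, and compare oxidized with reduced protein, treating wild type likewise. I'd choose deletion only if a close lidless relative shows you where to join the ends.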